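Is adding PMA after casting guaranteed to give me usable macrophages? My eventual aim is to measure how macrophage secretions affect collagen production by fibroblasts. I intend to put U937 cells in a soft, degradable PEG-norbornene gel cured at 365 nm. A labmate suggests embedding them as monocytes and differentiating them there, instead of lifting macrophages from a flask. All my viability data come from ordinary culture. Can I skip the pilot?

Your line is U937, and the evidence for this approach comes from THP-1 in one soft PEG-norbornene gel. So no, it isn't guaranteed.

THP-1 cells differentiated on plastic can survive encapsulation poorly, whereas those embedded as monocytes and differentiated in place stay highly viable for a week and gain macrophage markers. Injury from lifting or sensitivity to curing radicals might explain the difference. For U937, treat that loss as a risk, since it could make a lack of live macrophages look like a lack of effect on collagen.

Labs also get differing results, so cast about three gels each way and measure viability before casting and on days 1 and 3. For the monocyte gels, start with 200 nM PMA for 72 hours, then wash twice. Release cells from extra gels with collagenase and compare CD11b and CD68 with untreated and plastic-differentiated cells.

Take your labmate's order as the default, and start the fibroblast work once survival and markers both hold up.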